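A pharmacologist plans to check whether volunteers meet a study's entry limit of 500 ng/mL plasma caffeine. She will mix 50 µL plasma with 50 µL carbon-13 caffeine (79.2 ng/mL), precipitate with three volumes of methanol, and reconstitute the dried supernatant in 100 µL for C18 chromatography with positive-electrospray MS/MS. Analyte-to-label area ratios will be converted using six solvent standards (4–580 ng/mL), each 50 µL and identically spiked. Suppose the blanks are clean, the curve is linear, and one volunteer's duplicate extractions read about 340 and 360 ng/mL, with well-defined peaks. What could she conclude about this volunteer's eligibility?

Let's follow the ratio through the method. Each plasma sample and each standard starts as 50 µL and receives the same 3.96 ng of labelled caffeine. Equal area ratios therefore mean equal starting concentrations, and we need no further correction for the methanol or the reconstitution volume. Both readings also fall within the calibrated range.

The natural worry is that plasma suffers extraction losses and ion suppression that solvent standards escape, making our answer too low. To hide a true 500 ng/mL behind a reading of 350, we would need the ratio to be depressed by 30%. But the label goes in before precipitation, and caffeine is only weakly and reversibly protein-bound, so the two forms mix and are lost together. Carbon-13 caffeine also coelutes with ordinary caffeine and experiences the same suppression. If we lost half of each signal, the ratio would be unchanged. Any residual bias is likely to be a few percent, and the well-defined peaks tell us that enough signal survived.

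We might also ask whether natural heavy isotopes of caffeine contribute to the label channel and lower the ratio. With the usual triply labelled standard, that contribution is tiny. An overlap large enough to matter would affect the standards too and bend the curve, which we know is linear.

She can conclude that this volunteer's plasma contained about 350 ng/mL caffeine at the time of sampling. The duplicates differ by only about 6%, and even allowing for a 15% underestimate would bring us to only about 410 ng/mL. The volunteer meets the 500 ng/mL caffeine entry limit.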